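A scarcity of blue-green colonies is easily misread as a scarcity of Pseudomonas aeruginosa. When wastewater filters are incubated on RAPID'P. aeruginosa agar, most colonies of that species have a brown tinge, so counting only the recommended colour misses them.

Likewise, a mass spectrometry search customarily allows two uncut sites per protein fragment. After brief, hot digestion, many fragments have more, and are never considered. Both rules describe the ideal specimen and lose a whole class of real ones.

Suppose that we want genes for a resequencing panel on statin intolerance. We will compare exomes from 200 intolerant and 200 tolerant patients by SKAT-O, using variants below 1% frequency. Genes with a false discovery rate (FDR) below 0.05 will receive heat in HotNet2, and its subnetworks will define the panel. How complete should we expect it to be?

Here too, admission depends on looking ideal. Significance corresponds to the blue-green colour or the fully cut fragment, and causal genes with few carriers will lack it. Diffusion passes too little heat to recover them. Expect a panel little better than single-gene testing would give, or a failed run if fewer than 20 genes qualify.

The fragment search can be widened while its error rate is held constant. HotNet2 has no such protection: it filters your shortlist, and with 50 or 100 entries most reported genes can be false. Local FDR inflection points are unstable guides. Simulations support this procedure:

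1. Calculate Benjamini-Hochberg q-values and keep network genes with q < 0.5.
2. If fewer than 20 pass, as is usual, take the 20 with the smallest p-values.
3. Give these a heat of −log p, and all others zero.
4. Report all four edge thresholds, and consider strong isolated genes for the panel separately.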